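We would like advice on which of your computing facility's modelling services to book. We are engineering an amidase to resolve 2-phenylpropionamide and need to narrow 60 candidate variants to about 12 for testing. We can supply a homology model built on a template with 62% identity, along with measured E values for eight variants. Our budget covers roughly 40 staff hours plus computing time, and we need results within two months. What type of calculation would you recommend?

We recommend modelling the tetrahedral intermediate for both enantiomers, using covalent docking followed by short molecular dynamics runs, with your eight measured variants as an initial test. This intermediate resembles the acylation transition state, so it is a better guide to selectivity than ordinary substrate docking. QM/MM on all 60 would exceed your budget.

A template with 62% identity is normally adequate. We would spend about eight hours checking the model against an AlphaFold prediction, assigning protonation states and preparing the intermediate, including any neighbouring subunit that contributes to the active site.

The next ten hours would cover the eight known variants, with three independent runs of about 20 ns per enantiomer. We would compare ln E with differences between the enantiomers in a few measures chosen beforehand, such as oxyanion hole hydrogen bonding, proton transfer geometry and substrate strain. Eight values can expose a poor method, but are too few to train a reliable predictor.

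If the method separates your good variants from the poor ones, about 16 hours would go on automated screening of the 60 and six on review and reporting. The total is roughly 8 microseconds of simulation, which should fit within two months on a few GPUs. Expect a ranking rather than dependable E values, since a fivefold change in E corresponds to only about 1 kcal/mol. We would choose nine high scorers and three structurally different candidates as a hedge.

If validation fails, we would stop simulating and select a diverse twelve using pocket inspection, stability estimates and your measurements. That is also the better service to book if your eight E values are very similar or most mutations lie far from the active site.

Please send the model, variant sequences, desired enantiomer and assay conditions, along with the preferred enantiomer, conversion and ee behind each E value. Those raw figures matter because E values above about 50 are very sensitive to measurement error.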